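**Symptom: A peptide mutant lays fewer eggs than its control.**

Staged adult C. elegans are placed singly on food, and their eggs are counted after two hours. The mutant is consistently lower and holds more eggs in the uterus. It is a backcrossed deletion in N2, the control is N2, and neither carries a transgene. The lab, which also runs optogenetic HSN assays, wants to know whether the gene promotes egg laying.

These strains contain no transgene, so the difference can be read as an ordinary mutant phenotype. Extra precautions apply when animals are homozygous for *wzIs30*, which can disrupt HSN development, possibly more often in a mutant than in its control. One then assays heterozygous cross progeny and checks their neurons. That source of damage is absent here, and no such crosses are needed. Compare age-matched animals blind across several days, report the egg-laying defect, and confirm that the gene is responsible with a second allele or rescue.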